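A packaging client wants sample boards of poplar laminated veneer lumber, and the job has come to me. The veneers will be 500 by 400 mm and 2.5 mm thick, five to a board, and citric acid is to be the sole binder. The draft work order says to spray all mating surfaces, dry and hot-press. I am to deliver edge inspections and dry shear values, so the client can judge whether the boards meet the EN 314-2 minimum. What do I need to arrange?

The words "all mating surfaces" are what matter here. They would put acid against acid in all four joints, and with this binder two equally treated poplar faces delaminate severely. A treated face against a bare one bonds well. The failure is backed by only a brief observation, but I have a working alternative and no reason to risk the samples.

Could I simply halve the spray on each side? I can't count on that, because nobody knows whether the trouble comes from where the acid sits or how much there is. Piling both coats onto one side isn't a safe answer either. One ordinary coat works under both explanations.

Each face is 0.20 m², so about 134 g/m² comes to roughly 27 g of 50% aqueous solution. I'll weigh that onto one side of four veneers, chalk those sides, and keep a fifth veneer clean. Then they dry at 60 °C for 6 hours.

At lay-up, all four chalked sides must face the ceiling, with the grain running the same way, and the clean veneer goes on last. I'll set the press to 180 °C and hold 1.5 MPa for 5 minutes, 3.0 MPa for 10 minutes, 1.5 MPa for 2.5 minutes and finally 0.5 MPa for 2.5 minutes. I should tell the client that dark brown bond lines are normal and that density will rise by about a quarter.

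I'll inspect a trial board for open joints and shear dry specimens from it, expecting close to three times the 1 N/mm² minimum. Should any plies part, my first check will be for an inverted veneer. I'll describe the results as dry performance only, because wet strength is not established.

I'm changing the work order to require one sprayed surface and one clean surface in every joint.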